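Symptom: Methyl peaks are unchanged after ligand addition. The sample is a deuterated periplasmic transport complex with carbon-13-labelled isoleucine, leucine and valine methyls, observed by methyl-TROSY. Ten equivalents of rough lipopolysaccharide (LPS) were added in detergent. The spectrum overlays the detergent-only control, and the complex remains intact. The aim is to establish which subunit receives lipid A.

Reporting that neither subunit binds could discard a real interaction. Rough LPS can disperse so poorly, even in detergent, that ten nominal equivalents leave the site almost empty. Methyl detection cannot compensate for low occupancy.

Repeat with purified smooth LPS, whose O-antigen helps disperse the lipid A in water.

1. Put fresh complex and LPS in matched, detergent-free buffer, and record an LPS-free reference.
2. Begin near 0.1 mg/mL, dividing each intensity by its reference value before adding more.
3. If intensities hold, work up to about 0.8 mg/mL, or towards 2 mg/mL if movement is slight.
4. Look for clustered methyl shifts across the whole assembly, including subunit interfaces.

Expect small shifts without a plateau, and do not fit a Kd to total LPS. If an entire domain fades, it is probably binding slowly tumbling micelles, which does not locate a site.

This remedy rests on one transport system and one laboratory-purified serotype. Check your own preparation by confirming that perturbed amides cluster with the methyls.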